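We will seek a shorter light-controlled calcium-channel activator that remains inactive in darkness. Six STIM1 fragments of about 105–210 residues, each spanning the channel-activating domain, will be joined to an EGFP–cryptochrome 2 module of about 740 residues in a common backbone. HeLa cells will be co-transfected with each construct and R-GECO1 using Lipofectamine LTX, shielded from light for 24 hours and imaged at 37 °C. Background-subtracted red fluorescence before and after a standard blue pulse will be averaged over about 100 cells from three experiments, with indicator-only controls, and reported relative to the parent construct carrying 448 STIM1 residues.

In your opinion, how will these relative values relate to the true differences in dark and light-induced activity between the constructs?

Let's start with whether truncation changes how much protein we get. Our new fusions span about 845–950 residues, against roughly 1,190 for the parent, and all share the same backbone and large EGFP–cryptochrome module. We therefore expect modest differences in average expression, while averaging about 100 cells smooths variation in both activator and indicator uptake. Expression could swap two close candidates, but making a leaky activator look silent would probably take a severalfold change. Nothing here suggests one, and we can check EGFP after recording.

Next we consider the indicator. Blue light can briefly brighten R-GECO1 without calcium, but our indicator-only cells measure that, and it fades much faster than cryptochrome-driven influx. R-GECO1 also flattens as calcium reaches the micromolar range, so the strongest responses may be compressed.

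Overall, we should expect the relative values to track the real differences in direction and approximate rank, although they are not a linear measure of channel activity. A leaky fragment will show raised red fluorescence before the pulse, often with little further increase. The fragment we want will start near the indicator-only baseline and rise as far as the parent or further, so we should keep the dark and illuminated values separate when comparing them.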